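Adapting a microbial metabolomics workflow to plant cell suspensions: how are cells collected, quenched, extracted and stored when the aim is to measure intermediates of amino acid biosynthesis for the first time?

Collect the cells by rapid vacuum filtration and quench them in liquid nitrogen. Cold methanol quenching can cause leakage, and plant cells are large enough to filter in seconds. Using a wide-bore pipette, transfer about 100 mg fresh weight onto nylon mesh, rinse briefly with isotonic, nitrogen-free solution at culture temperature, and freeze in a preweighed tube within 30 seconds. Take five or six replicate flasks at the same growth stage, and keep some spent medium.

Grind the cells frozen, because their walls resist solvent-only extraction. Add 1 mL of 40:40:20 acetonitrile, methanol and water at −20 °C, containing labelled internal standards. Mix cold for 15 minutes, centrifuge at 16,000 g for 10 minutes, then re-extract and pool. Methanol, chloroform and water is a good alternative if lipids interfere or phosphatase activity persists. Avoid acid and heat if you want chorismate, prephenate or arogenate. Even unbuffered extraction can convert arogenate to phenylalanine, so for these two and prephenate, extract a second portion in 2:1 methanol:chloroform, separate phases with cold 1% 2-amino-2-methyl-1-propanol at pH 10, and keep it alkaline.

Store cells and single-use extract aliquots at −80 °C. Extract just before analysis where possible, and inject within a day from a 4 °C autosampler, using HILIC-MS/MS for polar intermediates. Identify phenylalanine by retention time, since arogenate also yields its ions in the spectrometer.

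Run a pilot first, comparing both extractions and spiking standards before and after extraction to separate losses from ion suppression. Many intermediates are scarce, so a glyphosate-treated flask, which accumulates shikimate, makes a useful positive control.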